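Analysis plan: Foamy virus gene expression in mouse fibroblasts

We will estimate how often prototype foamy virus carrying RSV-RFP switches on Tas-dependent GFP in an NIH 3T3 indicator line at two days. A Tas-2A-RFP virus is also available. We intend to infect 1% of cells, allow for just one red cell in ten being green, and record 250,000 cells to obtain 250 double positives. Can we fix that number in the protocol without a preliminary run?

No. The one-in-ten figure applies to HT1080 cells and has not been established for mouse fibroblasts. A constitutive marker can label many cells that show no Tas activity, so the allowance is a sensible provisional budget, but the final count will come from a pilot.

Each reporter will be applied at low multiplicity, followed by 10 μM raltegravir 24 hours later to prevent further rounds. Overlap will be read two and four days after infection.

Low overlap confined to the RSV virus will supply our planning value. Low overlap with both viruses will prompt a test of the indicator with separately supplied Tas. High overlap with both will justify a smaller acquisition, and an increase between readings will lead us to allow for delayed activation.

Results will include both RFP titer and the green share of red cells, p, whose relative standard error is approximately sqrt((1 − p)/250). Once the pilot supplies p and the red fraction, f, we will fix acquisition at 250/(f × p) cells for each condition.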